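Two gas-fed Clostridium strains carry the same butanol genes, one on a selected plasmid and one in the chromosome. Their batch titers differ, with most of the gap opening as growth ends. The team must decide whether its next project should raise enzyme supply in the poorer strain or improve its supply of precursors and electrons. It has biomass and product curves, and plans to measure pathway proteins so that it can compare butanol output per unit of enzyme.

Let q be the butanol production rate per unit of soluble protein, and let A be the pathway's share of that protein. Output per unit of enzyme is k = q/A, provided both describe the same moment.

Here the relevant rate is the one as growth ends. Dividing it by an exponential-phase abundance gives:

apparent k = q(late)/A(early) = true k × A(late)/A(early).

The last ratio is retention. It can differ between strains that start alike, because plasmid expression may wane despite selection. If abundance halves, the enzymes appear half as productive as they are, and an enzyme shortage gets blamed on metabolism.

So measure A on entry to stationary phase, before density drops, in triplicate cultures with ample gas and matched pH and antibiotic exposure. Use peptide standards and inspect each operon's sum. Add an early exponential harvest, if affordable, to obtain retention.

Low late A with similar k favors work on expression. Similar late A with low k points elsewhere. This inference is correlative and thinly tested, so confirm that the chosen change raises titer.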